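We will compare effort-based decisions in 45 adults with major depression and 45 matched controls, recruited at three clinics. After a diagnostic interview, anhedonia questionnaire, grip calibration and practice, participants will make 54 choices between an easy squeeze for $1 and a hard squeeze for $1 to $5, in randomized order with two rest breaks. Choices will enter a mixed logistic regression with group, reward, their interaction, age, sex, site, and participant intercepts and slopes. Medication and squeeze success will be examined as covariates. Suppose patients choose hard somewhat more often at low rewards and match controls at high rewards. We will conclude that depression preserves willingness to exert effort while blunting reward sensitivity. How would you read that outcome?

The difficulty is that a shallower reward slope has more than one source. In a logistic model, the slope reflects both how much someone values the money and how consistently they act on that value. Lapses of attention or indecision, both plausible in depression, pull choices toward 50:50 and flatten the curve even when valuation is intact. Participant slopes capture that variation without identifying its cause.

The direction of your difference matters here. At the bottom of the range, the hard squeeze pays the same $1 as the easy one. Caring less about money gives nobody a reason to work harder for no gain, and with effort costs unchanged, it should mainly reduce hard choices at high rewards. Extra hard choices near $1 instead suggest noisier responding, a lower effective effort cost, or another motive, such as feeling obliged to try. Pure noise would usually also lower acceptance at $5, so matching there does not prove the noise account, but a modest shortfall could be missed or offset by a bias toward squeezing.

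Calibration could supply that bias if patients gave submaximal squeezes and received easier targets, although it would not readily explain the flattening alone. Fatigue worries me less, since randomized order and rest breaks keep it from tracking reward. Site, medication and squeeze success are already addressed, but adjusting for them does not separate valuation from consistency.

But must that bias be shared by all the patients? A few who squeeze hard on every trial would produce the pattern without any general noise or miscalibration. They would lift the group average most at $1 and contribute no reward slope. At $5 they would sit at ceiling, potentially offsetting a real deficit in everyone else. Normally distributed participant effects may describe such a separate cluster poorly. Preserved willingness could then be an average of people who never weigh the offer and people who work less for it.

I would withhold the conclusion until you have plotted individual choices and counted always-hard responders in each group. Then report the same model with and without them, including the contrasts at each reward. Their prevalence varies between labs, so your own sample must settle this. Because exclusion selects on the outcome, report any disagreement as two findings: how often each group responds inflexibly, and how the flexible responders differ.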